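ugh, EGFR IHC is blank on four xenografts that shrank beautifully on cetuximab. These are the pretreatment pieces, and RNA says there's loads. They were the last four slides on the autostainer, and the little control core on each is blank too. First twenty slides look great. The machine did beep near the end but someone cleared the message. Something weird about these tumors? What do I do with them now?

Your tumors are almost certainly fine. The control cores failed too, so those four slides are a failed stain. Most likely the stainer ran out of antibody, detection reagent, DAB or buffer near the end. A clogged dispenser or aborted step comes next.

1. Pull the run log, which usually keeps cleared alarms, and check reagent levels. Missing hematoxylin as well suggests an aborted run or a general dispensing fault.

2. Refill or replace whatever ran low, prime the lines and make fresh DAB. Load enough for every slide plus the dead volume.

3. Stain fresh 4 µm sections with the same protocol, including a block that worked in the first twenty. If tissue is scarce, run a control alone first in one of the failed positions.

4. If controls fail again only in those positions, call service and use other positions or stain by hand. If they fail everywhere, replace the antibody and detection reagents.

Keep the blank slides. If you can't recut, you can usually soak off the coverslips, rehydrate and restain, skipping retrieval if the log shows it finished. Use fresh sections for intensity scoring where possible.

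Only if the controls stain and the tumors stay blank would I look into fixation of those blocks. Also compare the control cores on slides 18 to 20 with earlier ones, since a dwindling reagent can weaken staining before it fails outright.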